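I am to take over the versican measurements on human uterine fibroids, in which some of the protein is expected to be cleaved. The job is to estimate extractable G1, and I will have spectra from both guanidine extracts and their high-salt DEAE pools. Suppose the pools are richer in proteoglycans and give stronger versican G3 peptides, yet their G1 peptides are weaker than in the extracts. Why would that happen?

I need to remember that the two ends of a cleaved protein can travel separately. DEAE favours pieces rich in glycosaminoglycan, and pieces without it are under-recovered unless something else holds them.

This pattern is known in aneurysmal human aorta, although the data are limited. There the gradient parts versikine, the cleaved G1 fragment, from the late peak, while G3 signal tends to increase. That makes fragment separation my leading explanation for fibroids, but I would still have to show it.

I will therefore keep the extract, flow-through and both peaks from two or three specimens, deglycosylate them, and blot equal protein amounts for G1. Small bands that are obvious in the extract and faint in the high-salt pool would support the idea. Stronger G3 would not prove that the pool holds intact versican, since fragments supply those peptides too.

A combined versican number could blur these opposing changes. I will report the domains individually and take my G1 estimate from extract set aside before the column.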